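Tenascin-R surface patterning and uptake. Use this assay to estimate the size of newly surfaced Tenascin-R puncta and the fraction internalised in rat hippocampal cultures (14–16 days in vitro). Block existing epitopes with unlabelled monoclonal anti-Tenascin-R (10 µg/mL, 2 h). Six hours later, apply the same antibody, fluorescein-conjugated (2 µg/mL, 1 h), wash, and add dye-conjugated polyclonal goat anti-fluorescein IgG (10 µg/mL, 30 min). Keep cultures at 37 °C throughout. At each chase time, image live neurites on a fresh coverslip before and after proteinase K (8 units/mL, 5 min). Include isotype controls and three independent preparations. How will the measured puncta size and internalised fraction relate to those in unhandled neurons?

At face value, puncta seen before proteinase K show how newly surfaced Tenascin-R is arranged, and the protease-resistant share of the signal shows how much neurons normally internalise.

However, the label can create both features. Tenascin-R is oligomeric, the primary antibody is bivalent and carries several fluoresceins, and the polyclonal secondary can bridge many primaries. The primary alone might form only small complexes, but adding that second layer to live cells for 30 minutes at 37 °C provides the conditions for patching. Matrix anchoring may restrain some molecules, but any mobile ones can be gathered into clusters, which alters their uptake and sorting. Isotype controls do not bind Tenascin-R and cannot reveal this.

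Use a directly labelled monovalent Fab without a secondary, block with Fab too, and check puncta size in cultures fixed before labelling.

As written, the assay measures cross-linked complexes. Expect larger puncta than in unhandled neurons and an altered, probably higher, internalised fraction. Neither should be reported as the native value.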